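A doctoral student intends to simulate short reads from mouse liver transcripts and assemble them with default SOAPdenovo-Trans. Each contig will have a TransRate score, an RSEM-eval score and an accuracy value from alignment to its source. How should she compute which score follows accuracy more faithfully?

Scores come from reads and accuracy from the reference, and in such assemblies some accurate contigs score at the bottom. Spearman correlation is proportional to Σuv, where u and v are centered score and accuracy ranks. Since Σuv = Σ(bottom)uv + Σ(rest)uv, a large bottom group can decide the winner, and the total conceals this.

She should therefore locate both bottom bands on plots, remove contigs in either, rerank and recompute. That selects on the scores, so she must report the full and filtered correlations together. If ranking or gap changes, she should conclude that the comparison depends on that group.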